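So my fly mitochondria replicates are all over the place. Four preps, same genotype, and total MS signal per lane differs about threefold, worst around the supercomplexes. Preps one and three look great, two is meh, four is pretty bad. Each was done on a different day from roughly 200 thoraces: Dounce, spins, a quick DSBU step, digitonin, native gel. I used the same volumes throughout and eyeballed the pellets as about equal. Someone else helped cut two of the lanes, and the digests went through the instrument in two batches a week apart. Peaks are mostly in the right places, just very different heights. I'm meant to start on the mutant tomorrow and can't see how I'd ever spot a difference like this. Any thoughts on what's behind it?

My bet is unequal protein input. Eyeballed pellets can easily differ severalfold, and fixed volumes then change your digitonin and DSBU ratios, which particularly affects supercomplexes. Correct peak positions suggest the prep basically works.

- Run a BCA assay before cross-linking, then fix the protein concentration, DSBU dose, digitonin ratio (try 4–6 g/g) and load (say 50 µg).
- Check whether two and four shared an MS batch. Reinject matching slices from one and four back to back. If the gap vanishes, blame the instrument.
- Sum neighboring slices and use a cutting template. Cutting changes peak heights but hardly affects lane totals.

Normalizing lane totals may rescue your existing data. Go ahead tomorrow with measured protein and a control prepared alongside, then interleave their MS runs.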